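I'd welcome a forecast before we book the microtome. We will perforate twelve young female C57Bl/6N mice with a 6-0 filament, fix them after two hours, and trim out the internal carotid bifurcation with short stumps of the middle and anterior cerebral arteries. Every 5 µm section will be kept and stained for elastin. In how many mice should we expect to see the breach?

Most people would fear losing so small a hole between sections, but you are keeping them all. I am more concerned that you choose the tissue by where a blindly pushed tip is meant to arrive. A rigid probe tends to hold its line when a soft tube changes direction, so it can break out at an earlier curve.

Here the internal carotid turns by about 55° just after entering the skull, upstream of the piece you keep. Expect a breach in only a small minority, perhaps one or two, although the evidence for that size is thin. The others could be mistaken for failed operations.

In this strain the tear usually appears to lie in the proximal intracranial carotid, probably because of that turn, with occasional tears farther along. Take the whole intracranial artery. Under direct vision, cut flush with the inner opening of the carotid canal, then cut beyond the bifurcation, keeping a middle cerebral stump and the proximal anterior cerebral artery. Section from the canal end, looking for a gap with intact wall on both sides. If there is none, or it touches the cut edge, examine the stump in the skull base.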